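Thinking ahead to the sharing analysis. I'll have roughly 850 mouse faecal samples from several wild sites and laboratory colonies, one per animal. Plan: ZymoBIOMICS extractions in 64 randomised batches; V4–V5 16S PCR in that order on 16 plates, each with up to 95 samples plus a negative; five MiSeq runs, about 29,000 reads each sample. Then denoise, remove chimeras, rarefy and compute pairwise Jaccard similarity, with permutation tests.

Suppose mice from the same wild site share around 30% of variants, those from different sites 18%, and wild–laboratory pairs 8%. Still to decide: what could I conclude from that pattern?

Let's ask what else could draw this pattern. Stray DNA across a PCR plate would give its samples shared false variants, and Jaccard counts rare variants as heavily as common ones. But to produce 30% against 18%, plates would have to track sites. We randomised the extractions and kept that order for PCR, so all three kinds of pair are about equally likely to share a plate. Faeces also supply abundant template, leaving trace contaminants few reads. We might get a small lift in sharing overall, but not a twelve-point gap. The negatives and a comparison of same-plate with different-plate pairs would reveal a bad plate.

Next, could we overread the word sharing? Neighbouring mice have diet, habitat and ancestry in common, any of which could contribute substantially, and an identical V4–V5 sequence need not mean an identical strain. That limits what we can say about mechanism.

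With labels permuted across animals, we can conclude that gut community membership is structured by location: wild mice resemble their neighbours most, mice elsewhere less, and laboratory mice least. We should read that as biological, while leaving open how much comes from transmission and how much from shared conditions.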